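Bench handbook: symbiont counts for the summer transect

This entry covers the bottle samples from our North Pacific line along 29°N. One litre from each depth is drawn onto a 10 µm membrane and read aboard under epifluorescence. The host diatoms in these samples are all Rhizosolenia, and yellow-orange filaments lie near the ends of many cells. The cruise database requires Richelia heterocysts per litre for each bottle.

These images arise because Richelia's pigments glow orange against the host's red chloroplasts.

1. Confirm the host, because in Hemiaulus hauckii blooms red symbionts can disappear on filters and must be sought in live cells crushed on glass. Ours are Rhizosolenia with orange symbionts, so read the membranes directly.
2. Scan the whole membrane, since cells settle unevenly, and count the heterocysts on orange trichomes.
3. Divide by the litres filtered and enter the result. It needs no adjustment, because this association shows up on filters.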